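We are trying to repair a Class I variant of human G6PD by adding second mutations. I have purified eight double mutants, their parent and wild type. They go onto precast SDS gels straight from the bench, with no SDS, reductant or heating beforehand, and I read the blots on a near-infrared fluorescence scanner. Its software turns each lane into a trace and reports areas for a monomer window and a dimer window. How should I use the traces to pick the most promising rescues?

Functional G6PD comes apart during this kind of electrophoresis, so expect roughly 70% of wild-type signal in the monomer peak. Severe variants with impaired structural NADP+ binding instead persist as a slower dimer that cannot form tetramers and has little activity. A real rescue may therefore show less dimer than its parent, and selecting the largest dimer area could select the failures.

1. Give every protein the same incubation, since buffer and ligands affect assembly. You can use 850 nM protein for 30 minutes at 23 °C in 50 mM Tris, pH 7.4, with 150 mM NaCl. Put wild type, the parent and ideally K403Q on every gel.
2. Replace the single dimer window, which is the change that matters most. Resolve the area around 116 kDa and assign separate windows to its top, middle and bottom bands. Keep the monomer window and avoid detector saturation.
3. Subtract the baseline, add the four areas, and express each as a fraction of that total.
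4. Collect three or more independent runs and test each fraction against wild type using one-way ANOVA with Dunnett's test.
5. Treat constructs that retain excess top dimer and reduced monomer as still defective. Less top dimer than the parent may mean partial rescue, but there is little evidence for such fine grading.
6. Advance constructs resembling wild type as equals, then choose among them by specific activity and thermostability. A normal trace does not prove repair.
7. Confirm that full denaturation erases the migration difference. Assay the flagged constructs too, and use size-exclusion chromatography to see which proteins form tetramers, since peak areas from a gel do not describe the solution.

Not every lab obtains this pattern, so begin by checking that your parent shows both excess slow dimer and low activity. If it does not, screen by activity directly. Any construct designed to cross-link its subunits needs separate validation, because stabilizing a normal oligomer can help.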